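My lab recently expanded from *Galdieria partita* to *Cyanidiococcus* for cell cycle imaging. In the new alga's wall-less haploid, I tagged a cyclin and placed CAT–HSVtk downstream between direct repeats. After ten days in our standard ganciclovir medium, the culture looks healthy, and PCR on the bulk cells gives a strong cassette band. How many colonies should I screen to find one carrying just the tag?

The telling detail is that your *Cyanidiococcus* culture stayed healthy in ganciclovir. Effective selection should kill most of the population, since excision is rare. This drug does the job in *Galdieria*, yet for unknown reasons it only mildly inhibits *Cyanidiococcus* expressing CAT–HSVtk. Screening now would mean searching among cells that nearly all retain the marker.

Restart in acidic liquid medium with 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU) and no chloramphenicol. The kinase converts this compound into a lethal thymidylate synthase inhibitor. Set up the tagged line and its wild-type parent, each with and without drug. Add twofold steps above and below that dose, because the conditions derive from one haploid background.

After a week, you want extensive death in the treated tagged line and survival of the parent. If every dose just slows growth, try another HSVtk substrate. Otherwise, leave the dying culture in the incubator until it recovers, roughly three weeks from the start. Pick colonies then, and keep those that give the shortened flanking product, lack the internal cassette product, and no longer tolerate chloramphenicol.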